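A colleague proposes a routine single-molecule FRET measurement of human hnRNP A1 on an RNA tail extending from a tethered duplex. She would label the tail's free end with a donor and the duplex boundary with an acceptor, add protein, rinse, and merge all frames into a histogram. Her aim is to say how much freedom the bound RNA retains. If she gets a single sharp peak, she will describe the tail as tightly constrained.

A sharp peak cannot establish that. On four-repeat telomeric DNA, human POT1 yields a static-looking histogram despite fluctuations in most molecules, and placing the acceptor 4.5 base pairs into the duplex about doubles its largest upward swings. Whether this carries over to her RNA is an open question, but if it does, she would mistake a mobile tail for a constrained one.

She should read individual traces for opposing dye changes and verify continued binding with protein-free, titration and competitor controls. Then she should try an acceptor four to five base pairs inward and compare swings against each construct's bound baseline.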